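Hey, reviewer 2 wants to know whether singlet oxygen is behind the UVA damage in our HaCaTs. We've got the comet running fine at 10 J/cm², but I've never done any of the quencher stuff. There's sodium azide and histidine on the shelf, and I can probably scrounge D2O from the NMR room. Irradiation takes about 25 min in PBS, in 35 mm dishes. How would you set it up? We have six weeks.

I'd use D2O and azide as the main test, with histidine as support. Singlet oxygen lives much longer in D2O, so more damage there and less with both quenchers is the pattern you're looking for.

Compare ordinary PBS, 10 mM azide, 10 mM histidine, PBS made in at least 90% D2O, and D2O plus azide, which should reverse any enhancement. Make the deuterated PBS from salts or a tablet using clean, unused D2O, and adjust it to a meter reading of about 7.0, equivalent to pD 7.4. Check the histidine solution's pH too, and keep azide away from acid and out of the drains.

Rinse off the medium thoroughly, since riboflavin is a photosensitiser. Preincubate for 15 minutes in 1 mL per dish and irradiate in the same solution. Give every condition a foil-wrapped sham for the same 40 minutes and check viability, as azide inhibits respiration. Some scavengers can damage cellular DNA themselves, hiding any protection. This varies with compound and cell type, so check that the sham comets match plain PBS before the main runs. Keep temperatures matched, rotate dish positions between runs, then chill and process immediately to limit repair.

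Run the comet with and without Fpg if you can. Singlet oxygen mainly produces 8-oxoguanine, so strand breaks alone could miss the effect. Use the first two weeks to get the enzyme working and try 2.5, 5 and 10 J/cm², aiming for about 30% tail DNA with Fpg so that an increase remains measurable. Three independent experiments over the next two weeks leave you a fortnight spare.

If azide damages the shams, drop to 2 to 5 mM. It also inhibits catalase, and histidine may load poorly, so weak protection by either isn't decisive. Both react with hydroxyl radicals too, which makes a 1% DMSO arm, with its own sham, a useful comparison. If D2O enhances damage, the quenchers reduce it and DMSO does little, you can tell the reviewer that the results support a substantial singlet oxygen contribution.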